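How much can I cut from a molecule before it stops representing the original? Today's reading concerned peptides displayed to T cells. Trimming close to their binding core can reduce the response even though the core is untouched, possibly because outlying residues stabilise attachment to the displaying protein. Knowing where recognition happens evidently doesn't tell me everything it requires.

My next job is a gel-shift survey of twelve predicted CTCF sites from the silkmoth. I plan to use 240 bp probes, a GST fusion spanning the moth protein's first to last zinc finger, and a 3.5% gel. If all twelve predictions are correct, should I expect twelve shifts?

I too would be keeping a core and losing its borders, which can remove contacts or loosen a fold. If the finger array behaves like the clipped peptide, I could see fewer than twelve and unfairly blame the predictions.

For Drosophila CTCF this really happens: the eleven fingers leave some sites unshifted that full-length protein binds. The explanation is open, and I can't infer a miss rate, or even be sure of any misses in a moth. Full-length fly GST-CTCF comes out of E. coli active, so I'll attempt the moth equivalent and compare it with the fingers at equal molarity. Fingers-only blanks will be marked inconclusive, and become negatives only if they persist through a full-length titration that shifts a known site.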